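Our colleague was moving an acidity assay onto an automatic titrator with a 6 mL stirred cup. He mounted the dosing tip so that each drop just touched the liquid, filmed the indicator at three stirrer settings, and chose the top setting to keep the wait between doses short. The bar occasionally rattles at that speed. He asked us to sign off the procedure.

Repeat the speed series with the tip clamped about 2 and 3.5 cm above the liquid, timing at least four drops for every combination, including the original position. His series left out a potentially larger effect. Twice the stirring typically mixes three to five times faster, but a short fall can give five to eight, so a quieter setting might serve equally well. Keep all three speeds, because elevation may be useless when circulation is feeble. Those figures are unverified for titrator cups, so approve only gains that stand clear of his replicate scatter.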